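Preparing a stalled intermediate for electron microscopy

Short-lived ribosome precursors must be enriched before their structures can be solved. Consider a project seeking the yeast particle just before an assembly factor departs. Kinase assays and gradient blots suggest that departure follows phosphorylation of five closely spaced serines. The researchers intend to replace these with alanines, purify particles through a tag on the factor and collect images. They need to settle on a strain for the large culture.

The structure depends on trapping the factor, so choose the strain by measured retention. Removing all five serines may weaken attachment enough to permit departure without phosphate, leaving no stalled intermediate to collect.

From the outset, also build a mutant lacking only the conserved kinase-consensus serines, plus overlapping pairs of those sites. Compare gradients with the wild type, and scale up the strain with the highest bound fraction and stalled RNA processing. How often extra substitutions erase retention is unknown, but small cultures will check your factor before you commit microscope time.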